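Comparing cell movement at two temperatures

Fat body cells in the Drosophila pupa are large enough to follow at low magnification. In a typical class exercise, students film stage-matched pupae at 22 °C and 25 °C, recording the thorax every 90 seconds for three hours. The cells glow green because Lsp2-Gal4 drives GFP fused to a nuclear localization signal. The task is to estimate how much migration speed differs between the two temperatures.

Before interpreting a fluorescent cell's speed, consider what the fluorophore is attached to. Actin-binding fusions can interfere with movement. In this tissue and with this driver, both Utrophin-GFP and GMA-GFP alter speed, although only the former produces striking actin abnormalities. Experiments requiring live actin images should therefore begin with LifeAct-GFP, which does not significantly affect speed, and compare it with a nuclear marker alone.

The GFP in this exercise is itself a nuclear marker and has no actin-binding domain. That source of error is absent, and standard tracking is appropriate.

Project each stack, link the nuclei through time, and correct mistaken links. For every track spanning at least 90 minutes, add up the distances between successive positions and divide by the elapsed time. Reduce each pupa to one mean, since cells sharing an animal are not independent. Finally, subtract the mean at 22 °C from the mean at 25 °C and give a Welch confidence interval. This difference estimates the effect of temperature on thoracic migration at the stated frame interval.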